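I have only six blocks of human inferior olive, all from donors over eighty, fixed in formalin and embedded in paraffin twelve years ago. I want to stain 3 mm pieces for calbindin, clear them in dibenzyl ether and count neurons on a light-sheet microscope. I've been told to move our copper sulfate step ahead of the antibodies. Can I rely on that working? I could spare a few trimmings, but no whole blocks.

It is the right default, but it is not certain, because results differ between labs. In thick archival human tissue prepared for solvent clearing, copper after immunolabeling suppresses the specific signal. Copper beforehand largely removes lipofuscin autofluorescence and preserves the signal, and the benefit survives staining and clearing. The loss might come from copper quenching the dye or from the acidic buffer harming the bound label. Pretreatment avoids both.

Start with three matched trimmings, as close to full thickness as you can manage.

1. Deparaffinize them, preclear overnight in 2:1 dichloromethane:tetrahydrofuran (THF), and rehydrate.
2. Bleach in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in the dark. Wash twice in PBS, for an hour each time.
3. Put the first trimming in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours at room temperature, in darkness and shaking at 50 rpm.
4. Wash it in PBS for one hour, another hour and then overnight. The copper should be washed out before any antibody goes in.
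5. Take all three through antigen retrieval if your antibody needs it, then permeabilization, blocking and calbindin labeling.
6. Give the second trimming the same copper bath and washes now. Leave the third untreated.
7. Wash, dehydrate in THF, delipidate in dichloromethane and clear in dibenzyl ether.
8. Using identical imaging settings, compare calbindin signal and pigment background at the surface and center of each.

Should both orders work, either is usable. An acceptable untreated background would let you drop copper, and failure of both orders would call for trying a lower dose or another quencher. I expect the first trimming to show bright neurons against the least distracting background. Once you see that, process all six blocks with copper between bleaching and labeling.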